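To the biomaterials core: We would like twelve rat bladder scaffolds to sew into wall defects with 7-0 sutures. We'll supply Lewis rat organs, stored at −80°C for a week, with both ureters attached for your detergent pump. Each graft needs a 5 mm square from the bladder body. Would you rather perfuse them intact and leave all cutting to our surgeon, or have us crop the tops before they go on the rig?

It matters to us because the top is a potential drain. Without a generous exit, a pliable organ on a pump stores fluid, so its fibers are pulled taut and the material being extracted stays in contact with them.

An intact rat bladder has only the urethra for relief. Expect it to come back thin, with under half its collagen, little of its glycosaminoglycan, and double or triple the DNA of an opened one. We think overstretching and reattachment of DNA are probably responsible. Your surgeon would have more tissue to choose from, but it would be depleted tissue that might hold stitches less well.

Please crop them, taking off the apex and sparing both ureters. We will connect those with 26-gauge needles and pump at 3 ml/min, opening the cut further if we see any filling. The sequence will be 1% Triton X-100 for 6 hours, deionized water for 1 hour, 1% SDS for 2 hours and water for 24 hours. Include a few spare bladders so that we can check thickness, matrix content and dry-weight DNA against untreated tissue before you implant.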